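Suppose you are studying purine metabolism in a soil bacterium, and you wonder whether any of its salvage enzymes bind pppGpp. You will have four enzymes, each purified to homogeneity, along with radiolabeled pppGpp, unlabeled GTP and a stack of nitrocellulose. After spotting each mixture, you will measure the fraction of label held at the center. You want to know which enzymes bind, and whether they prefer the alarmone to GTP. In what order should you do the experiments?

Now, if this were a search through a library of lysates, I would have you screen everything with and without GTP, because a real target can slip just beneath the plate's cutoff when competitor is absent. But look at what is in these tubes. Four pure proteins give you no lysate background and no plate cutoff to slip beneath. The ordinary order is therefore right. Titrate each enzyme against the labeled probe, include a buffer blank, and plot fraction bound against protein concentration. Then run GTP competition on the enzymes that bind.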